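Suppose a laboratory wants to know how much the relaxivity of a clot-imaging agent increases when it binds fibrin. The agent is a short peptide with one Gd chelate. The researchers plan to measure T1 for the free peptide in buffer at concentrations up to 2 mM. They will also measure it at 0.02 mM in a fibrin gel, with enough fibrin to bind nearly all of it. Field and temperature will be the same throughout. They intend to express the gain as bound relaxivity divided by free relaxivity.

Question 1. The usual approach takes the free relaxivity from one slope of 1/T1 against concentration, which wrongly treats r1 as constant if it actually varies. How could that affect the gain?

A short peptide with one chelate can double its r1 from 20 µM to 2 mM, most likely because its molecules gather into assemblies that tumble more slowly. Whether this fibrin binder behaves similarly, and by how much, needs checking. If it does, the slope will mainly reflect concentrated peptide, while the bound value comes from a dilute sample. The denominator will be too large, and the gain could appear to be only half its true size.

Question 2. How should the free peptide be measured?

Assay the stock for Gd, then prepare triplicates at about 0.02, 0.2 and 2 mM. Measure their T1 alongside replicate buffer blanks and the same concentrations of plain Gd-DOTA. Calculate a separate relaxivity for each sample as r1(c) = [1/T1(c) − 1/T1(buffer)]/c, with T1 in seconds and c in mM Gd.

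The lowest concentration needs the most care. It adds so little to the background that rate errors of 1% grow to around 5% in r1, and an inaccurate blank produces an apparent trend. Drift shared with Gd-DOTA sends the researchers back to their blank and dilutions. A rise confined to the peptide indicates real concentration dependence.

Question 3. Which numbers belong in the ratio?

The bound value comes from the same formula, using probe-free fibrin gel as the blank. If the free r1 is constant within error, its ordinary slope is a sound denominator. If it varies, the researchers should report all the free values with their concentrations, divide the bound r1 at 0.02 mM by the free r1 at 0.02 mM, and state that the gain applies at that concentration.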